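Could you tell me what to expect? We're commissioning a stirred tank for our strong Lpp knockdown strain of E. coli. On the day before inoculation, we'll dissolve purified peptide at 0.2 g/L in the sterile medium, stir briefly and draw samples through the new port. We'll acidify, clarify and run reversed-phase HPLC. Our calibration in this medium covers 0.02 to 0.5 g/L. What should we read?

Most people would ask about interference from medium salts, but your calibration already includes them.

The plan does resemble cases in which a reagent never reaches a sheltered target. Antibiotics can seem useless against biofilm inside implanted catheter pieces, probably because tissue plugs keep them out. With your strain growing in a tank, acid and HPLC can likewise miss nearly all the peptide, probably because outer membrane vesicles enclose it, and an SDS-based Tricine gel is then needed.

That requires cells to make the vesicles, and your vessel won't yet contain any. The peptide goes in dissolved and has nothing to hide inside. Expect about 0.2 g/L, provided the port delivers a representative sample. Acidify, clarify and inject as usual, and read the peak areas against your existing curve to judge the port.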